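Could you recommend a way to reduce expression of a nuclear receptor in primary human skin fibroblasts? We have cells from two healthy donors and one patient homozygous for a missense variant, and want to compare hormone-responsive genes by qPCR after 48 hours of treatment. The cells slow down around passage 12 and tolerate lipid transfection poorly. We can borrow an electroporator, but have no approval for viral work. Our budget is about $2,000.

I'd electroporate siRNA, which needs no virus, uses few passages and usually lasts long enough for your treatment. Buy two independent siRNAs that avoid the variant, plus a non-targeting control. Allow roughly $700 for these, $600 for electroporation supplies and $700 for qPCR and serum, checking first which consumables the instrument needs.

Pilot on one healthy line with the manufacturer's fibroblast program, about 500,000 cells per 100 µL, and 100 nM, 300 nM and 1 µM siRNA. Take the lowest dose giving at least 70% knockdown, and check protein at the start and end of treatment if you have an antibody.

For the experiment, split each electroporation between vehicle and hormone wells, let the cells recover for 48 hours in charcoal-stripped serum, then treat for 48 hours. Omit phenol red if you study an estrogen receptor. Run three independent repeats at matched passages below 10, freezing early stocks now, and include a known target and two stable reference genes.

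Compare hormone induction with and without knockdown within each line, since one patient can't separate variant effects from donor differences. A further drop in the patient's response suggests residual receptor activity. Look at expression levels as well as fold induction, because some nuclear receptors repress until hormone binds. If both siRNAs raise targets in hormone-treated patient cells but lower them in treated donor cells, the variant may be stuck repressing, even if carriers are healthy.

If electroporation kills too many cells, try self-delivering siRNA such as Accell. If residual protein masks the effect, electroporate Cas9 protein with two or three guides and use the uncloned pool, allowing an extra passage or two.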